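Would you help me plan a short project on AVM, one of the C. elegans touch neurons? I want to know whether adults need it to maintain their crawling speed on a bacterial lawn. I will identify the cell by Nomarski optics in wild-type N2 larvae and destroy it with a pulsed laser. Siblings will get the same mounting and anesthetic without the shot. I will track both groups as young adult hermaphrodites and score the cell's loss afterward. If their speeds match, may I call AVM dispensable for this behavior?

Yes, and your mock-operated siblings are the right comparison.

A matching control becomes misleading when it is already impaired. Worms expressing miniSOG in touch neurons can crawl poorly without illumination, so lit and dark siblings could be equally slow. That finding comes from a single strain and varies between labs, which is why miniSOG users should check their dark carriers against noncarriers and wild type.

Your animals are wild type to begin with. They have no photosensitizer to disturb the neuron or respond to stray light, no array or marker, and no transgenic strain background. None of the proposed causes is present.

Operate on one group and mount the other for the same length of time. Let both recover and grow under the same conditions, then record them on matched lawns. Keep the operated animals in which AVM is gone, and calculate the difference in mean speed with its confidence interval. With a narrow interval around zero, report that AVM is dispensable for normal crawling speed on food.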